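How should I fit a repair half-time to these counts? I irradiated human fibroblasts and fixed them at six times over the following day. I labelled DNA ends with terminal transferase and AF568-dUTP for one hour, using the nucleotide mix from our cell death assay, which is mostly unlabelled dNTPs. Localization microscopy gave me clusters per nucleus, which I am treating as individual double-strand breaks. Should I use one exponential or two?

Best answer: A cluster appears only where the enzyme has attached a dye. It seems to add natural nucleotides much faster than bulky fluorescent ones, so your mix probably leaves some tails completely dark. Those breaks are missing from your curve, in unknown numbers.

Before fitting, label fresh coverslips with 50 µM AF568-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, humidified and protected from light. This recipe has limited validation, so vary time and dNTPs on equally irradiated samples, checking that background-subtracted counts plateau while enzyme-free controls stay low.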